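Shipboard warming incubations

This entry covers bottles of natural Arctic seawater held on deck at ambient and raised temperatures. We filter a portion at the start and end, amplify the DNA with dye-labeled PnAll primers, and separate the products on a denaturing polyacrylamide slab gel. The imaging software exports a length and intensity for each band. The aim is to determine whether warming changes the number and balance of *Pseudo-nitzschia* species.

1. Run sequenced products beside the samples and size bands to 1 bp, because migration can differ from true length.
2. Assign identities before totaling any lane. The primers also amplify *Fragilariopsis oceanica* at 190 bp, inside the target range. If it fades with warming, whole-lane totals suggest that one *Pseudo-nitzschia* species vanished and the others gained ground.
3. Accept only bands matching regional, sequence-confirmed *Pseudo-nitzschia*. Leave unfamiliar bands unassigned, since other polar genera may produce them.
4. Count accepted species for richness, scoring the 150 and 151 bp *P. seriata* genotypes once. Add unassigned bands only for an upper estimate.
5. Divide each accepted intensity by the lane's summed accepted intensity, so that other diatoms cannot dilute it. Lanes without accepted bands have zero richness and no proportions.
6. Log *F. oceanica* and unassigned bands separately as fractions of the whole lane, so their responses remain visible.
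7. Retest the warming effect with unassigned bands in the denominator. Sequence those that matter, and periodically the common bands, because length alone cannot prove identity.
8. Report shares of amplified ITS1, as these values have not been checked against cell counts.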